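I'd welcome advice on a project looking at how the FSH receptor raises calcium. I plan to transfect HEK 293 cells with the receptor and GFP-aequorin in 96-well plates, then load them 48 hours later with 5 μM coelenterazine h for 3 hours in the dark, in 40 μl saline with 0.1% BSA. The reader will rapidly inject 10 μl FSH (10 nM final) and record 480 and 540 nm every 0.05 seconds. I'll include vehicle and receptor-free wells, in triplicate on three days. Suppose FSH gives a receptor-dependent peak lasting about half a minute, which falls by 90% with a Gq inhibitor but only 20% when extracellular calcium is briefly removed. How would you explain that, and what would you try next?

Injecting 10 μl into 40 μl could disturb cells or provoke a mechanical calcium flash. However, vehicle and receptor-free wells receive the same injection, and mixing takes roughly a second, against a 30-second response. An injection artefact would have to reproduce both receptor dependence and that time course, so it is not a credible explanation.

Depletion could also shape the peak. Each well holds 0.5 pmol of FSH, or about 300 billion molecules, against roughly 5 to 50 billion receptors, so hormone is in excess. Aequorin is consumed as it flashes and regenerates slowly, but a cytosolic transient of around 1 μM should generally leave much of it unspent. A final lysis in excess calcium would measure the reserve and allow normalisation. Sampling every 0.05 seconds gives about 600 points across the peak, which is ample.

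The likeliest explanation is that the receptor activates Gq and phospholipase C, producing IP3 that releases calcium from the endoplasmic reticulum. The 20% loss without external calcium reflects a modest influx contribution or slight store depletion. Because aequorin light rises steeply with calcium, these percentages are not proportional shares of the calcium signal.

The next experiment is to empty the stores with thapsigargin, let calcium return towards baseline, and add FSH, which should then give little or no peak. Phospholipase C inhibition or IP1 measurement would test the intermediate step, and calcium add-back would test store-operated entry. An FSH dilution series would show whether the response extends to physiological concentrations.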